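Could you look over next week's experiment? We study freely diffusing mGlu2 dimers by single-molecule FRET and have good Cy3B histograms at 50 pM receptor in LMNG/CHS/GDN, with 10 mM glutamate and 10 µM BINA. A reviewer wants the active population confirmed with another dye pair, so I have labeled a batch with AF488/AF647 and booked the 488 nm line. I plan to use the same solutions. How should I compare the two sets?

A straight repeat could make the dyes seem to disagree about activation when the difference is really background. BINA adds fluorescence under 488 nm excitation, and your recipe has 200,000 ligand molecules per receptor. Dim bursts can disappear, while uncorrected donor-channel background lowers apparent FRET and raises stoichiometry.

Use 1 µM BINA for the AF488 samples, taken from a tenfold weaker stock to match the solvent. With your 10 mM glutamate, that should give distinguishable bursts and full reorientation.

The background warning rests on a qualitative observation from one setup, so begin with protein-free blanks, with and without BINA, at your working power. They must sit well below the burst threshold, about 6 kHz for a 0.16 ms interphoton limit. For every condition and channel, subtract background rate times burst duration from the raw counts.

Confirm saturation by comparing 1 and 10 µM on a Cy3B reorientation sensor. A closure sensor won't tell you, since glutamate alone closes most domains. Then send the reviewer state populations rather than raw efficiencies, stating each pair's dose.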